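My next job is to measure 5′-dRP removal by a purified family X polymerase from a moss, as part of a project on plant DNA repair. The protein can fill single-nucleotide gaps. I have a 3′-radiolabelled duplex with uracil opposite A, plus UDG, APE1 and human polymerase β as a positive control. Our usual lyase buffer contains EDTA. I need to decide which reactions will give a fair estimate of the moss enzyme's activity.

The usual buffer is tempting because lyase chemistry calls for no metal or nucleotide, and polymerase β works on unfilled gaps. But a good polymerase β lane would not tell me that those conditions suit the moss protein.

I am thinking of B. subtilis LigD. It has a working lyase, yet on a UDG/APE1 gap it gives no detectable release unless it can fill the gap, even when Mn²⁺ is supplied. That behaviour is known for that enzyme on one gapped sequence with UDG and APE1 present. I cannot assume mine shares it, but mine fills gaps too, so I should make the comparison.

1. I will treat the duplex with UDG and APE1 and use that one preparation for all tubes.
2. I will set up two moss enzyme reactions with Mn²⁺ in place of EDTA. One gets no nucleotide. The other gets dTTP, since my template base is A. I will try 10 µM first and adjust as needed. This pair matters most, so everything else in the two tubes must match.
3. Alongside them, I will incubate the polymerase β control and a sample with no polymerase.
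4. I will put everything on ice and add fresh NaBH₄ to 100 mM, so that dRP still attached survives the urea-PAGE run that follows.
5. I will total all products that have lost dRP, including any sealed ones. I do not expect sealing without a ligase, but sealed strands would run with uncut DNA, so I will check the full-length band against the no-polymerase lane.
6. I will compare release with and without dTTP after allowing for background loss.

If the two are similar, this comparison gives me no reason to add nucleotide routinely. If dTTP gives much more, the nucleotide-free assay is underestimating the moss enzyme, and I will make my measurements with Mn²⁺ and dTTP present.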